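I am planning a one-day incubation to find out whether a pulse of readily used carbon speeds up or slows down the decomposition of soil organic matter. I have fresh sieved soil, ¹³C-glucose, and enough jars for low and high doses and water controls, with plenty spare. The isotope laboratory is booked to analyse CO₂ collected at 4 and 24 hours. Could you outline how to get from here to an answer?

Add parallel ¹⁵N pool dilution. Glucose can suppress native respiration while microbes degrade more organic matter for nitrogen, so CO₂ alone could reverse your answer.

Label matching jars of every treatment with 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. From KCl extracts at 0, 4 and 24 hours, obtain ammonium-N per soil mass (M) and its atom% excess (E). Gross mineralisation during time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Judge both fluxes against controls. Agreement supports a direction. If native CO₂ falls while mineralisation rises, report decoupling without concluding that decomposition slowed.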